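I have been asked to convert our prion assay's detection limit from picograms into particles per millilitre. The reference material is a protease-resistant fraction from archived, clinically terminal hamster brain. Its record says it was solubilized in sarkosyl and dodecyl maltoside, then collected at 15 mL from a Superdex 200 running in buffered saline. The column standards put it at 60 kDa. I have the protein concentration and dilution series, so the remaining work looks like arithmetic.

Particle count equals protein mass divided by particle molar mass, times Avogadro's number. Everything therefore rests on that 60 kDa, and I cannot trust it. In plain saline, detergent-treated prions seem to lodge on the resin and come off with the sample's micelles, near BSA. A scattering measurement there could simply return the micelles' mass.

Small oligomers can dominate early infection or fresh in vitro amplification products, but terminal protease-resistant material is mostly hundreds of kilodaltons to megadaltons. If ours were 2.4 MDa, I would overcount fortyfold. Findings differ among labs, so I need to check our own stock.

I will request velocity gradients of the load and reference fraction with size standards, including a gradient containing detergent. For a numerical estimate, we will spin sample and standards without a gradient at several forces for one fixed time. We will find where each top-to-bottom supernatant concentration ratio reaches 0.5, then extrapolate from the standards' plot of log mass against log force. Lipid and elongation probably bias that mass low, making my count high.

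Until then, the detection limit stays in picograms.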